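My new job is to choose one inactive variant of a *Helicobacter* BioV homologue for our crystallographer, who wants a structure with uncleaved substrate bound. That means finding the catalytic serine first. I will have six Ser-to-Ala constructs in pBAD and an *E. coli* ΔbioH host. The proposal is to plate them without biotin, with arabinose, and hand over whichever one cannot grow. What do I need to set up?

The routine is to induce everything and look for the blank streak, but there might not be one. BioV itself, minus its catalytic serine, has enough activity left to rescue ΔbioH when overproduced. If that works because the host needs only a trace of biotin, a homologue could easily do the same.

So I will pour biotin-free M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids and 0.1 U/mL avidin, leaving arabinose out of half and adding 0.02% to the rest. All six mutants, the parent and empty pBAD go on both, and on a biotin plate for viability. Provided the parent complements uninduced, I judge from that plate. Needing arabinose fits with having lost the nucleophile.

Then I will compare the purified candidate and parent, starting at 3, 10, 30 and 100 nM. BioV's mutant cuts substrate above roughly 300 nM, so I must also check substrate survival at crystallisation concentrations.

The construct I take forward will be the one that fails uninduced, however well it grows with arabinose.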